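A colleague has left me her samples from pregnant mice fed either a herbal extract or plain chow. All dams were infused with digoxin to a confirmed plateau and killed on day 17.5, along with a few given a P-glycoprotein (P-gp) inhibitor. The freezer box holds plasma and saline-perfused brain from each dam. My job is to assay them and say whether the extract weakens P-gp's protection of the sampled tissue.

These concentrations come from a balance between digoxin diffusing into the mother's brain and P-gp returning it to her blood. The pump sits on the blood-facing membrane of a single endothelial layer, where entering drug meets it directly.

Digoxin in a pregnant mouse does give me pause. It understates P-gp changes when the readout is fetal exposure, apparently because it slips through gap junctions linking the placenta's two syncytial layers. That question would call for paclitaxel. But my box contains maternal brain, and the drug crossed no placenta to get there. Complete loss of P-gp raises brain digoxin by tens of times, which gives me plenty of range.

I'll go ahead with these samples as intended. I'll measure digoxin against matrix-matched standards, divide brain concentration by plasma concentration for each dam, and compare log ratios between diets, reporting the fold change and its confidence interval. The inhibitor animals are my positive control. If the extract raises the ratio, I'll read that as evidence of reduced efflux at the blood-brain barrier.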